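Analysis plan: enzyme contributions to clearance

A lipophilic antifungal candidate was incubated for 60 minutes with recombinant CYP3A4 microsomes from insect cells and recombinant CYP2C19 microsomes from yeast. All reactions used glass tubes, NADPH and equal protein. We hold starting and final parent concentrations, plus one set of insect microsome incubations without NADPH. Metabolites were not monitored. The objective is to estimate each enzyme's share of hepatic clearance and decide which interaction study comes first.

Non-metabolic loss of hydrophobic drugs can differ by tens of percentage points between microsome preparations, even in glass at equal protein. Subtracting the insect control could therefore create the entire apparent CYP2C19 contribution.

For CYP2C19, we will report parent recovery only, with the fraction metabolized undetermined. No clearance shares will be issued, even provisionally.

Both preparations will be rerun in replicate with and without NADPH. Percent depletion within each will be 100 × (parent without NADPH − parent with NADPH) / starting parent. Scaling will wait for early, linear turnover that clearly exceeds scatter.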